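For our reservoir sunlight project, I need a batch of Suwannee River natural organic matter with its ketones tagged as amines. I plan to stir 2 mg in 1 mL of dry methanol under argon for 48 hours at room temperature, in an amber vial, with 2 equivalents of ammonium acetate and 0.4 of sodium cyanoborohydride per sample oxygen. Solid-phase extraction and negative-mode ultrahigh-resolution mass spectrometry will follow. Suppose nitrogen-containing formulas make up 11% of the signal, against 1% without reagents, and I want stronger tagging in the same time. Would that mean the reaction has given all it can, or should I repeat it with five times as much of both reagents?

The weak point in calling 11% a ceiling is that it comes from one condition at one time. Cyanoborohydride amination was developed on small, soluble ketones, typically with ammonium acetate approaching molar concentration. That concentration matters because only a little ketone exists as the reducible iminium ion at any moment.

Here, 2 mg of material at roughly 40% oxygen contains about 50 µmol of oxygen, giving 0.1 M ammonium acetate and 0.02 M reductant. Ketones account for a small share of that oxygen, so both reagents are in excess, but the solution is dilute by preparative standards. Moreover, the conjugated and hindered ketones expected in organic matter react more slowly than simple ones. Leftover reagent therefore does not establish completion. A fivefold increase in the same volume should both favour iminium formation and speed its capture.

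The sample's carboxylic acids, around 10 µmol, are adequately buffered by the acetate, and its residual moisture is unlikely to be limiting. Reduction of ketones to alcohols competes, but is slow near neutrality, and extra ammonium favours amination. Solubility is no obstacle for 0.5 M ammonium acetate in methanol, and extraction should remove the additional salt.

Nor is 11% a chemical yield. Many molecules contain no ketone, and amines may be recovered and ionised in negative mode less efficiently than their parents. Those biases obscure absolute conversion but allow comparison under identical workup. The more serious ambiguity is that extra ammonium could add nitrogen without reduction, through imines or amides, and so imitate better tagging.

Do not treat 11% as the limit. Repeat with five times both reagents, still in 1 mL for 48 hours. I think stronger tagging is likely, though well short of fivefold. Run a matching vial without reductant to check the risk of nitrogen incorporation by other routes, and acidify for extraction in a fume hood, since the leftover reagent can release hydrogen cyanide.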